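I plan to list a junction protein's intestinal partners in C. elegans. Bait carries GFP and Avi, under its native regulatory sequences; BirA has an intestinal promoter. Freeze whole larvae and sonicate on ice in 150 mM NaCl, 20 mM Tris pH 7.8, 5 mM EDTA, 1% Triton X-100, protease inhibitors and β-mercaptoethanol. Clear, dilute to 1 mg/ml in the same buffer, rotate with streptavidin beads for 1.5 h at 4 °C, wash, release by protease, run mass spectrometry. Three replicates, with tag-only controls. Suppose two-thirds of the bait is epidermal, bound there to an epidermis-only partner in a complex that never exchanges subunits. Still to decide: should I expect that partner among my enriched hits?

I need a route by which epidermal bait could reach the beads. In the living worm, only intestinal bait meets BirA, and since the epidermal complex never exchanges subunits, its partner can't move onto biotinylated bait after lysis.

What I do wonder about is BirA meeting epidermal bait in the lysate and biotinylating it there. That would capture the intact complex, and the tag-only control wouldn't expose the error. With twice as much epidermal as intestinal bait, labelling even a tenth would matter. But BirA needs magnesium and ATP to activate biotin, and 5 mM EDTA is present from lysis through binding, far exceeding the diluted magnesium from the worms. ATP and biotin are also diluted, and everything stays cold. Enzyme already loaded with biotinyl-AMP could transfer it once, but it couldn't reload, and at roughly nanomolar concentrations in the cold I'd expect only trace labelling.

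Could unbiotinylated epidermal complex simply stick to the beads and be released by the protease? A little might, and the tag-only strain wouldn't reproduce that exactly. However, nonspecific retention after washing in detergent is usually a tiny fraction of streptavidin capture, and a twofold excess of epidermal bait hardly closes that gap.

So I would not expect the epidermis-only partner among the enriched hits. Provided the BirA promoter is as intestine-specific as intended, the partner should be absent or near background, and the list should reflect intestinal complexes. I'd keep the EDTA in both the lysis and dilution buffers, as planned.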